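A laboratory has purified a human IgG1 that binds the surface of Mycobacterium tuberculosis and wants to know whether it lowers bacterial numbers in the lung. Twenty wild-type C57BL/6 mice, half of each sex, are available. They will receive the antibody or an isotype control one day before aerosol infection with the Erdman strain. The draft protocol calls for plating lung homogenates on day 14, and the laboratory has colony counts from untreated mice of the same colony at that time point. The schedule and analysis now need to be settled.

The usual approach is to compare lung colony-forming units (CFU) at two weeks, and its flaw is that this date does not transfer to every mouse line. Mice whose Fcγ receptors have been replaced with human ones can carry fewer lung bacteria than wild-type mice at two weeks without any treatment, catching up by about four. Low control counts may leave little room to show protection. In those animals, the better default is a harvest near day 21, with a second antibody dose on day 10.

These mice, however, are wild-type C57BL/6. The early shortfall is a property of the humanized mouse line, and giving a human antibody does not change which receptors a mouse carries. The day 14 harvest should go ahead as follows.

1. Take the standard deviation (SD) of log10 lung CFU from the existing day 14 counts, and choose the smallest reduction worth detecting on the same scale.
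2. For 80% power, allow roughly 16 × (SD/difference)² mice per group. If the SD were 0.3 and the target difference 0.4, this would give nine, and twenty animals would be enough.
3. Randomize the mice within each sex to antibody or isotype control. Dose them the day before infection, and expose both groups in one aerosol run.
4. Harvest the lungs on day 14, plate serial dilutions, and report the difference in mean log10 CFU with its confidence interval.
5. Confirm that control counts lie far enough above the detection limit for the target reduction to be measurable. Treat any undetectable counts as left-censored, meaning that they are known only to lie below that limit.

Keep the lungs as the primary outcome, because spleens may yield no colonies this early. If the project later moves into an engineered line, establish an untreated time course in that line before reusing the date.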